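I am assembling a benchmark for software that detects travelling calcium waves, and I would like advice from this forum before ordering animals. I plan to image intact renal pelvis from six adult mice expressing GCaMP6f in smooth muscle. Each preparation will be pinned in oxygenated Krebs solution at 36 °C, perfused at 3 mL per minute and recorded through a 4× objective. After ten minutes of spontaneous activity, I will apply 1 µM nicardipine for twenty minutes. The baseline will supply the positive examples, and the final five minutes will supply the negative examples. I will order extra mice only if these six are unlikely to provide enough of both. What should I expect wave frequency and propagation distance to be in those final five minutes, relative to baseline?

The obvious prediction is that both will fall to nearly zero, because nicardipine blocks the L-type channels that support smooth muscle action potentials. Your negative labels, though, require travelling calcium signals to disappear, which is a stronger demand than weakening contraction.

Inadequate exposure is an unlikely problem, since fifteen minutes of perfusion at 1 µM should give substantial block. The more serious issue is the tissue. Renal pelvis has proximal pacemaker cells whose activity is relatively resistant to dihydropyridines, and T-type channels, calcium stores and calcium-activated chloride channels also contribute to its excitability. With gap junctions intact, these could sustain spreading events. Nothing in your design excludes that.

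Would the 4× objective make such events irrelevant? It may miss waves within single cells, but GCaMP6f could still reveal coordinated ones across the tissue. Conversely, a still preparation with dimmer signals could look silent while containing real waves. Your benchmark would then penalise the most sensitive software for being correct. Bleaching could deepen that false impression.

I would therefore expect a variable, incomplete effect. Waves will probably be dimmer and may be less frequent or travel less far, but frequency and distance could remain near baseline in some preparations. I am moderately confident that you will not get six reliably wave-free recordings, and I cannot justify a percentage reduction.

Order the six, without extras, since more mice would not repair an unreliable label. Baseline should provide ample positives. To secure negatives, finish each experiment with calcium-free Krebs containing EGTA, recording once activity has stopped, which may take time as stores empty. Then label all clips from space-time plots inspected blind to treatment, keeping any waves that survive nicardipine as difficult positives.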